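When two traits raise the same score, a group rich in one gets credited with the other. In reward-learning tasks, choosing the lower-valued option counts as exploring. After the rewards are swapped, people who simply cling to their earlier choice score highly, and recruiting more participants only makes the false difference more convincing.

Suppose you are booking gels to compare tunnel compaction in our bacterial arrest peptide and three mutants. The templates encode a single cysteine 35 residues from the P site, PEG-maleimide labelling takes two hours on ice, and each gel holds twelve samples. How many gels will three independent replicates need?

That count assumes one reading per construct isolates the property wanted, and replication can't remove a second contributor. Labelling reflects both exposure, our counterpart of exploration, and a construct-specific plateau, our counterpart of habit. At 35 you see only the plateau: roughly 25% for extended variants and 40–50% for compact wild type, for uncertain reasons. One gel could reproducibly give the reverse of the truth.

Budget instead for finding where each construct falls from its own plateau.

1. Make single cysteines at 20, 25, 30, 35, 40 and 45.
2. Book six gels for the 72 samples, plus space for an extended reference and RNase-release controls.
3. Within each replicate, divide shifted fractions by that construct's plateau.
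4. Report where the ratio passes one half, taking more protected residues as greater compaction.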